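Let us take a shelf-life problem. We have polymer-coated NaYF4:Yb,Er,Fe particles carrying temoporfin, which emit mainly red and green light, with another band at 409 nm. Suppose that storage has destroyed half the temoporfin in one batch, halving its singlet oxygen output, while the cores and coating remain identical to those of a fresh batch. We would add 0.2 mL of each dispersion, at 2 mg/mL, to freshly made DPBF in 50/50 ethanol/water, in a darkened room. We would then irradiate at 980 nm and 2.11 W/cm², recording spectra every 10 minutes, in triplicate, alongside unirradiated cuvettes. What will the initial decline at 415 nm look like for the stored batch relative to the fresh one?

We start with what consumes the probe. The cores convert 980 nm light into visible emission, temoporfin takes up some of that energy and makes singlet oxygen, and singlet oxygen destroys DPBF. With equal starting DPBF and oxygen, the initial loss at 415 nm is proportional to singlet oxygen output.

We might wonder whether DPBF also bleaches without temoporfin, since the 409 nm emission falls within its absorption band and unirradiated cuvettes would not reveal this. Identical cores would add about the same background to both batches, pulling their rates closer together. To spoil the comparison, though, that background would have to rival the sensitised reaction. DPBF has essentially no absorption at 980 nm, and modest warming does little to it. The violet band needs three photons and is a minor part of the emission at this intensity. Temoporfin, by contrast, is an efficient sensitiser held right at the particle, and it absorbs the dominant red and green emission as well as the violet. We therefore expect a small background. For scale, one equal to a tenth of the fresh batch's sensitised rate would only move the ratio from 0.50 to 0.55.

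We subtract any dark drift and compare the earliest slopes, before DPBF becomes depleted, which also removes the starting offset from temoporfin's own absorbance. The stored batch will show an initial decline roughly half as steep as the fresh one.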